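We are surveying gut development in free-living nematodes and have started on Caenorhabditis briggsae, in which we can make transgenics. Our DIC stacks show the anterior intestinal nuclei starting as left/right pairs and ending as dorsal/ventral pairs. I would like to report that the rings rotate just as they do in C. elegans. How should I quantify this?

Measure the cell boundaries first. In C. elegans, nuclei can become dorsal and ventral without their ring turning. How often this happens in your species is uncertain, so compare both readouts in the same embryos. Label gut membranes and surrounding membranes in different colours, reslice transversely, and locate the dorsal and ventral midlines. Accept rotation only when both boundaries travel the same way around the gut, leaving one cell dorsal and one ventral. Follow the original right cell throughout, since a reversed turn also produces stacked cells.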